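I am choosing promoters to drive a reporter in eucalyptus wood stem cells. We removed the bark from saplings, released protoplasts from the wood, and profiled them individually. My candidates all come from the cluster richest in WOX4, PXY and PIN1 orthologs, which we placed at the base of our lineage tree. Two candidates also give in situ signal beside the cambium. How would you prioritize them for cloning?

Establish that cluster's identity before cloning, or you may build ray reporters. Bark removal takes away most stem cells, leaving ray parenchyma that can express those orthologs and hybridize beside the cambium.

Make RNA-seq references from microdissected eucalyptus rays, fibers and vessels. Label clusters where transcriptome-wide correlation and shared enriched genes point to the same reference. A ray match belongs at a tip of your tree, so you would then seek candidates in the remaining early clusters. This concern comes from poplar, with inconsistent findings between labs, so test it in your saplings.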